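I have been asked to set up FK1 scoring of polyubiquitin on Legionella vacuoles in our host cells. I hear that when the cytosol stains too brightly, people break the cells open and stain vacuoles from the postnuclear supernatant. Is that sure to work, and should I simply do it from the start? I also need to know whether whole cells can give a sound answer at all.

Yes, whole cells can. Most wild-type vacuoles stand out in mouse bone marrow-derived macrophages, while dotA vacuoles stay unstained. U937 cells usually work as well.

Isolation is less certain. The claim that it uncovers hidden signal in U937 and Drosophila Kc167 cells comes from one group, without supporting data, and other groups have no need of it in U937 cells. It also adds manipulations during which delicate vacuoles may be lost. I should find out how our cells behave before taking that on.

I will run wild-type and dotA infections for 1–2 hours, include a coverslip without primary antibody, and keep the exposure constant and unsaturated. If that coverslip glows, I will correct blocking or imaging. If the cytosol is dark but rings are absent, I will examine the antibody, permeabilization and infection.

Should FK1 itself light up the cytosol enough to obscure the positive control, I will try isolation on both infections alike, calling recruitment unassessable until the strains separate. My first experiment will use whole cells, and I will stay with them if the controls are distinct.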